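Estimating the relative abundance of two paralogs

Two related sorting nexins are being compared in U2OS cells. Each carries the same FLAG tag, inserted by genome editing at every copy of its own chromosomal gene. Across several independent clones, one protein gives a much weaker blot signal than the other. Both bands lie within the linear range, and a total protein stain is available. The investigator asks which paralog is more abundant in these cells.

An expression vector can limit one coding sequence much more than a related one. Proteins compared from transfected plasmids therefore need testing in a second backbone, with a different 5′ untranslated region, before a gap is attributed to them.

Here, however, each protein is made from its own gene, with its native promoter and untranslated regions. No vector drives expression, so the ordinary comparison applies. Divide each FLAG signal by total protein, summarize across clones, and report the ratio with its uncertainty. The fainter tagged paralog is less abundant in these cells.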